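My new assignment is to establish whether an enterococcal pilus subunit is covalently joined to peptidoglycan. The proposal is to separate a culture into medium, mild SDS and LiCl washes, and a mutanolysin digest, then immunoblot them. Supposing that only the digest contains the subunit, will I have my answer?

I won't, because enterococci with no sortases can give that same result. I need to grow a mutant lacking all of them, including the pilus sortase, alongside the wild type and blot every fraction from both together at equal cell equivalents. The evidence to look for is subunit moving into the mutant's medium or washes. That supports sortase-dependent anchoring even when much remains in the digest. Without such a shift, I will report only that the subunit is tightly associated with cells and freed by wall digestion.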